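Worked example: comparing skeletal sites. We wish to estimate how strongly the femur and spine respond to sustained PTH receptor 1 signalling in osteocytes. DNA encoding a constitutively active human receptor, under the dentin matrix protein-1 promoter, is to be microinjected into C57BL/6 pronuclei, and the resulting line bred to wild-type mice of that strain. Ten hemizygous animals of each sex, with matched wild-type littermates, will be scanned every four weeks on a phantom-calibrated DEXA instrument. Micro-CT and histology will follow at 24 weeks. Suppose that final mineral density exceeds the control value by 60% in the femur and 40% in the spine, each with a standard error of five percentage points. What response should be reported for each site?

My first thought is that everything rests on one line, so the insertion site travels with the transgene and littermates cannot separate the two. Could a disrupted or activated neighbouring gene explain the result? It would have to raise mineral density by tens of percent from a single affected allele. Few loci can do that, and a random insertion is unlikely to hit one. The receptor, meanwhile, has a direct route to large bone gains, including suppression of sclerostin and increased formation. I therefore expect the receptor to account for the effect. Insertion site and copy number will influence how strongly it is expressed, so another line might give different percentages, but both skeletal sites here are compared within the same animals.

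I also need to consider what DEXA measures. It gives mineral per projected area, which rises when a bone becomes thicker as well as when its interior fills in. Size could contribute appreciably, particularly through periosteal growth in the femur. That is still part of the skeletal response, so it only affects how I name the quantity. The planned micro-CT and histology will separate geometry, trabecular volume and porosity.

For precision, five percentage points of standard error gives approximate 95% intervals of ten points either way. The difference between sites is 20 points, with a standard error of about seven if I treat the estimates as independent. Positive correlation within animals would make that smaller.

I would report that, at 24 weeks in this line, areal bone mineral density exceeds wild-type values by 60% in the femur (roughly 50–70%) and 40% in the spine (roughly 30–50%). Both sites respond strongly to the Dmp1-driven receptor, with the proportional femoral response about 20 percentage points greater.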